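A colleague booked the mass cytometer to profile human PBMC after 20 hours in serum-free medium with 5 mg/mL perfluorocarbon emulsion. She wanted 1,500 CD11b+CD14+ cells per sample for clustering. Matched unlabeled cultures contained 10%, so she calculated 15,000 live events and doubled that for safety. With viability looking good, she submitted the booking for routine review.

The booking is probably far too short. Overnight labeling can leave only 5–12% of the usual measured monocyte frequency, despite good viability. Cells that stay in the flask or lose surface CD14 will escape this gate on any instrument. She should budget 1,500 / (0.10 × 0.05) = 300,000 live events, then allow for dead cells and processing losses. Because the factor is provisional, she should compare monocyte percentages and absolute yields in labeled and unlabeled cultures from several donors. If cells are physically lost, her clusters may describe an unrepresentative remainder.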